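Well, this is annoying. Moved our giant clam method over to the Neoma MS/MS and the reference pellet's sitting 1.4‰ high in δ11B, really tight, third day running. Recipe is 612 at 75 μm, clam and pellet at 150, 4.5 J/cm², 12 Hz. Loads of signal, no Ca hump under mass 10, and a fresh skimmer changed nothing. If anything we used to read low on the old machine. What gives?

I'd suspect the 75 versus 150 μm mismatch. On a Neoma MS/MS with a nanosecond laser, carbonate can read reproducibly high when its beam is wider than that on the glass, and you're ablating four times the area. The cause is uncertain, but may be coarser aerosol. Older machines tend to read low with the same mismatch, and scattered Ca under mass 10 could have pulled yours down too.

Run both 612 and the pellet at 75 and 150 μm, interleaved, about five times each, keeping 4.5 J/cm² and 12 Hz. If the matched pairs come right while your usual pairing stays high, adopt one size throughout. With loads of signal, 75 μm may be plenty, since about 40 mV of ¹¹B typically gives precision better than 1‰. Keep diameter and repetition rate the same on both even though the pellet ablates faster, because equal beam size seems to matter more here than equal ablated mass.

If an offset survives matching, try the tuning next. Step the argon makeup flow down from maximum sensitivity, looking for where glass and pellet both give the right answer. If the offset won't budge at all, check the assigned 612 value and make sure no old Ca correction came across in your data reduction, since that would push you high.

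The fallback is to bracket with the pellet at the clam settings and verify with a second carbonate. Don't simply subtract 1.4‰ from the clams already run, because the size of the bias can differ between solid shell and pressed powder.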